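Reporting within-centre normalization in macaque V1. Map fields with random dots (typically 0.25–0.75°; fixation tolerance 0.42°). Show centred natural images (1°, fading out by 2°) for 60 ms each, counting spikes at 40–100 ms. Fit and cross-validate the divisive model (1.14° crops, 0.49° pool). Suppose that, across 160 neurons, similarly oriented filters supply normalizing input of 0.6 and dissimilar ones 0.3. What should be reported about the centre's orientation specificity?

If this conclusion turned out wrong despite good cross-validation, the likeliest hidden step would be assigning the suppression to the centre. Your images extend beyond the mapped fields, and orientations in natural images are correlated across space. Central filters could therefore stand in for an orientation-tuned surround and still predict held-out responses well.

To create the whole result from an untuned centre, that leakage would have to supply the extra 0.3, which is half the similar-orientation input and a third of the total. Several things make that unlikely. Dot mapping tends to underestimate the summation field, often by roughly twofold, so the full-contrast 1° image is about the size of the centre for a typical neuron. Much of the true surround sees only fading contrast or blank screen. Tuned surround suppression also tends to lag the initial response, so your early window reduces its contribution, although it won't eliminate it. Finally, the pool extends only about 0.25° either side, plus the filters' own reach, so more distant signals can enter only through imperfect correlations. A weakly driven surround, captured indirectly, is unlikely to supply that much input.

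Eye position could also blur the boundary, since 0.42° is comparable to a field's width. But that is the permitted limit, and typical deviations in a trained animal should be considerably smaller. They would mainly blur the fitted filters, with no obvious reason to manufacture a twofold orientation preference. Any boundary effect should be greatest in the smallest fields, which you can examine in the existing data.

I would report that normalization within the receptive field centre is orientation-specific, with similarly oriented filters supplying about twice the input of dissimilar ones in the fitted model (0.6 versus 0.3, across 160 neurons). Give the pool size and counting window, and note that a small near-surround contribution remains possible but is unlikely to explain the difference.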